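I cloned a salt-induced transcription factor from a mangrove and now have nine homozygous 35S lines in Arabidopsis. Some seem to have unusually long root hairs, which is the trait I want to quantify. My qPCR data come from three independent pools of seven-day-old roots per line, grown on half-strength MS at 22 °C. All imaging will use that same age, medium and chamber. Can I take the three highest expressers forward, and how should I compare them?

Yes, use those three. An expression ranking can mislead when it comes from untreated plants and the phenotype is then scored under stress. The treatment may change 35S activity or RNA stability, removing transcript and concealing the gene's effect. In that kind of assay you would measure both conditions and select on the stressed values.

Your roots will be imaged under the same unstressed conditions that supplied the RNA. The gene's salt response in the mangrove does not change that, and your existing measurements already describe the relevant plants.

Confirm the order by subtracting the mean reference Ct from the transgene Ct in each pool, then averaging within lines. The three lowest averages identify your lines. Sow them alongside wild type on several replicate plates, varying their positions. On day seven, photograph the same region of mature hairs on each root and measure lengths without knowing the genotype. Average the hairs within each root, and account for plate in the analysis. Longer hairs in all three independent lines would support an effect of the transgene.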